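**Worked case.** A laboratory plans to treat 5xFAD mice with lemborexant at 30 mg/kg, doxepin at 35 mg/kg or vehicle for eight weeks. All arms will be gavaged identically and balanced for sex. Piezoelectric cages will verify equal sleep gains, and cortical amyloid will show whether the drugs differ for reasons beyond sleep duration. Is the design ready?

Handling stress is the familiar objection, but every arm receives the same gavage.

Less obvious is the use of one proxy across treatments that may disturb it unequally. Whatever else moves a proxy gets mistaken for the property of interest. Heat-set protein gels, for example, can compress more easily than pressure-set ones, probably because of enlarged air bubbles, and so appear to have weaker networks.

Here the proxy is stillness with regular breathing, and the intruder is probably sedated wakefulness. Limited evidence indicates that doxepin collects more false sleep, so lemborexant could lower amyloid through longer sleep while duration appeared controlled.

Equal piezo gains cannot verify the match, even after subtracting vehicle values. Add an EEG/EMG subset under all three treatments at the planned doses and time. Score wake, NREM and REM hourly, summarising light and dark phases separately. Proceed if confidence intervals exclude substantial between-drug differences in total and NREM sleep; otherwise reset the doses using EEG.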